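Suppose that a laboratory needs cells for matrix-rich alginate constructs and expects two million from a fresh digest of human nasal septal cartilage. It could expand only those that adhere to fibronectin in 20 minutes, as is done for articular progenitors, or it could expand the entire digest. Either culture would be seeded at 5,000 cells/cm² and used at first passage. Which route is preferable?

Loss of cartilage character through repeated passaging is the familiar concern, but both routes stop at first passage.

The real difference is a purification step whose reputation was earned in another tissue. Such a step repays its losses only if what it retains outperforms the starting material, which cannot be assumed when much of that material qualifies.

In septal digests, about 55% of cells can adhere, against roughly 10% in articular ones. Once cultured, they can resemble unattached and unsorted cells in growth and stem cell markers, and they have shown no matrix advantage over unsorted cells. Selection could thus waste some 900,000 cells.

The entire digest is the reasonable default, and needs 400 cm², or six T75 flasks. Because modest benefits could have been missed and other laboratories' results are mixed, the choice should be verified. Select a portion from several donors, count attachment, and compare attached, unattached and unsorted cells at equal passage. Measure glycosaminoglycan after 21 days in alginate, together with the outcomes on which reports conflict: collagen I and II expression, and differentiation towards bone, fat and cartilage.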